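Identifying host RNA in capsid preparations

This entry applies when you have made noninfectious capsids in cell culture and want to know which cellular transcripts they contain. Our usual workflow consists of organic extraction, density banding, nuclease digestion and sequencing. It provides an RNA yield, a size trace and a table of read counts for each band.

1. Process equally many capsid-free cells alongside producers, ideally in triplicate, because cellular RNA can survive this workflow without shells.
2. Harvest the control at every band's height, even where nothing shows, because background depends on density.
3. Digest and sequence identically, so handling cannot create differences.
4. Calculate band over control counts per million, since abundance alone proves nothing. Initially require eightfold enrichment and edgeR adjusted p below 0.01.
5. Call passing transcripts candidates, because enclosure remains untested. Treat the remainder, including plentiful rRNA, as possible background.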